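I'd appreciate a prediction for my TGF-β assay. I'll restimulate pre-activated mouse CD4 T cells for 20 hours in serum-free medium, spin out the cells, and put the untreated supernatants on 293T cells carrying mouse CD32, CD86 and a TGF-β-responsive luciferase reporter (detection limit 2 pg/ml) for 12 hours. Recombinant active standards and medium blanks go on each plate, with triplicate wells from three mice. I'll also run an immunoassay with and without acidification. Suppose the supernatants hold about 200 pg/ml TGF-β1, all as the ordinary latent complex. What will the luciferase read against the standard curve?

I start from what the receptor can see. In the latent complex, the latency-associated peptide shields TGF-β1, so the reporter responds only if something releases it. The standards are already active and skip that step.

That makes me wonder whether the reporter cells could activate the sample, an error that neither standards nor blanks would cancel. Reaching 2 pg/ml would take about 1% of the 200 pg/ml, which is a small margin. Still, efficient activation generally needs integrin αvβ6 or αvβ8, or substantial proteolysis, and 293T cells are poor activators unless given such machinery. CD32 and CD86 provide antibody binding and costimulation, and neither opens the complex. The T cells have been removed, and the supernatant isn't being acidified or heated. I therefore expect too little activation to register clearly.

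I also notice that the samples are conditioned medium, whereas the standards presumably sit in fresh medium. Spent nutrients could depress luciferase, or another ligand such as activin could raise it. I have no particular reason to expect a large effect here, and spiking active TGF-β into supernatant and adding a neutralizing antibody would check each direction. Serum-free culture also removes the usual background of bovine TGF-β.

I predict luciferase at about the medium blank, reading below the 2 pg/ml detection limit, while the active standards respond normally. The immunoassay should show little or nothing without acidification and about 200 pg/ml with it. An acidified, neutralized aliquot should also drive the reporter strongly, confirming that the TGF-β was present but latent.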